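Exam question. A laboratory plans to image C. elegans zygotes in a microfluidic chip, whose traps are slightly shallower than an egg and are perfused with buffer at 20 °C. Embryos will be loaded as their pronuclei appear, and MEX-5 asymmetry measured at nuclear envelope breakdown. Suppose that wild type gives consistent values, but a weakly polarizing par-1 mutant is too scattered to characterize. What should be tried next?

Model answer. The apparatus acts on the specimen during the very process whose outcome is measured, and only the healthy specimen is known to cope. Tolerance need not carry over to a weakened one, which may have lost some means of compensation. If the apparatus is contributing, a larger sample will only describe the disturbed state more precisely.

A trap shallower than an egg compresses it, much as a coverslip does on agarose. On pads, compression during polarity establishment can make one weak par-1 mutant variable, by an unknown mechanism. The chip is therefore a reasonable suspect, though an unproven one, and calling the allele inherently noisy would be premature.

The next attempt should let embryos polarize in the mother and enter the traps later. Prime the chip before dissecting, load promptly, and stage each zygote in transmitted light as it is trapped, since that is when compression begins. In both genotypes, require that the maternal pronucleus has already started toward the paternal one, or that the embryo is older still. Exclude those that merely show two pronuclei, even if they go on to migrate in the trap. Then compare mean and spread with early-loaded embryos, all at envelope breakdown. If early compression is responsible, the late-loaded mutants should be more consistent, and late loading should become the rule.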